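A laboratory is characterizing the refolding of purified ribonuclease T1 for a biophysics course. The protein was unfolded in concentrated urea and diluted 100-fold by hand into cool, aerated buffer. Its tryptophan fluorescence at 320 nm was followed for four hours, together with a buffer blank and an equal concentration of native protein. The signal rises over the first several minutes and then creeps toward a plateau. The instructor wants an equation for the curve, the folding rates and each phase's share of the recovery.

The equation follows from asking which events change a molecule's brightness.

In GFP-family proteins there can be two. Molecules with mature chromophores light up on folding, while immature ones must also undergo oxidation. A late phase in those proteins therefore has to be compared with an independently measured maturation rate before it is counted as folding.

Here the protein is ribonuclease T1, and the emitter is tryptophan, which requires no maturation. Its fluorescence changes as the chain packs around it. The slow rise can therefore be treated as folding in the usual way.

Suppose the unfolded chains fall into populations that refold at different rates, for example because their proline isomers differ. If one first-order step limits population i, its unfolded amount Ui obeys

dUi/dt = −ki·Ui.

Integration gives Ui(t) = Ui(0)·exp(−ki·t), so the amount folded is Ui(0)[1 − exp(−ki·t)]. Multiplying by the fluorescence gained per molecule and adding the populations gives

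F(t) = F0 + Σ Ai[1 − exp(−ki·t)].

F0 includes the unfolded signal and any change completed during mixing. At long times each bracket approaches one, so the total observed recovery is ΣAi, and phase i contributes Ai/ΣAi.

To apply this result, subtract the blank and divide by the native control's signal relative to its starting value. Fit one exponential, adding further terms only while they remove systematic residuals and give reproducible rates. Confirm that the record spans about five half-times of the slowest phase, where each half-time is 0.693/ki. Then report every rate and share, keeping the slowest amplitude in the denominator. The yield is the fitted plateau divided by the native signal.

These shares equal population fractions only if the routes are parallel and produce the same brightness change. Partly folded intermediates can break that assumption, so label them as shares of the observed folding signal.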